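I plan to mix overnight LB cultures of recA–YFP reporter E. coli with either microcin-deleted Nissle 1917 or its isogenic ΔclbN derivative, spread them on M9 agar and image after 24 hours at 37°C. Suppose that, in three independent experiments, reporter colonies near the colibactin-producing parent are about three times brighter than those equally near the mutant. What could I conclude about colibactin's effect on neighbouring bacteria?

You could conclude that colibactin production by Nissle activates the SOS response in neighbouring E. coli, which is good evidence that it damages their DNA.

The comparison isolates the pathway well. ClbN is needed to start colibactin synthesis, the strains are otherwise isogenic, and neither makes the microcins that could otherwise stress the reporter. Comparing colonies at equal distances accounts for crowding and competition for nutrients, and a threefold difference in three independent experiments is a substantial effect.

One might wonder whether the producers lyse more than the mutant, so that the reporter is responding to spilled cell contents. For that to explain the result, there would have to be considerable extra lysis, and the debris would have to induce recA. Producers protect themselves with the resistance protein ClbS, so extensive self-killing is unlikely. More importantly, the recA promoter is derepressed when RecA assembles on single-stranded DNA inside the reporter cell and triggers LexA cleavage. Ordinary proteins, metabolites and DNA released outside the cell don't supply that signal, and E. coli doesn't take up appreciable DNA under these conditions. Any colibactin released by lysis would still be colibactin acting on a neighbour. Lysis therefore doesn't change the interpretation.

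You can report a roughly threefold, clbN-dependent increase in recA reporter signal in nearby colonies, consistent with colibactin's known ability to alkylate and cross-link DNA.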